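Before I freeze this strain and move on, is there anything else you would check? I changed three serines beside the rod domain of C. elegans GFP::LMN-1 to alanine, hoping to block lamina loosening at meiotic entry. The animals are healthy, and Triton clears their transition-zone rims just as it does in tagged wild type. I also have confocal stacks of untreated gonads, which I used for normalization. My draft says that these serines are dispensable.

Hold that sentence until you have measured redistribution in the untreated stacks. The remaining sites may support extraction even though lamin no longer shifts inward normally. On each nucleus's equatorial slice, calculate Q = (rim − background)/(interior − background) from mean intensities. For every gonad, divide mean transition-zone Q by mean mitotic Q, then compare genotypes with gonads as replicates. Wild type should come out below 1. If your mutant sits closer to 1, the serines contribute, probably alongside others. Make this a main result beside the Triton data.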